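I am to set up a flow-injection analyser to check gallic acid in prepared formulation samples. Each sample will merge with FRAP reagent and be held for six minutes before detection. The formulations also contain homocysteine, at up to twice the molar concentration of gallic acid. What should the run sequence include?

Normally I'd subtract a homocysteine-only injection, but that misses the excess formed in the mixture. A nearly silent thiol at this ratio roughly doubles a phenol's response, approaching fivefold for an extreme pair, possibly through addition to quinones and redox cycling.

CUPRAC would serve for a total, but I need gallic acid alone. I'll premix samples with 2.5 moles of mercury(II) acetate per mole of thiol and collect the toxic effluent as hazardous waste. I'll accept the setup once a masked, cysteine-spiked sample reads within about 10% of its separate parts summed.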